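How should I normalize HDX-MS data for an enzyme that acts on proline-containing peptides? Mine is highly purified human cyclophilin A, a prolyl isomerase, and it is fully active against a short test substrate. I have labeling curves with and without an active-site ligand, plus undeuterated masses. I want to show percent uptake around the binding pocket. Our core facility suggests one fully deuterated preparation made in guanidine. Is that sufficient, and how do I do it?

A quick calculation that divides each mass shift by the number of exchangeable amides would understate uptake, because peptides lose different amounts of deuterium during digestion and chromatography. Your facility's control corrects for that, and it is sufficient here.

The case that needs more is an active protease. Prolyl oligopeptidase, for instance, can cleave itself during incubation in 6 M guanidine, so peptides bearing its target residues go missing. For such an enzyme, you make one control with inhibitor added beforehand and another without, since a covalent inhibitor can mask the catalytic peptide.

Your enzyme also recognizes proline, but it is an isomerase. It interconverts cis and trans peptide bonds without cutting them. Its activity therefore poses no risk of self-digestion, and you can follow the standard procedure.

First, dilute ligand-free protein into deuterated buffer near neutral pH, with reductant and a final 6 M deuterated guanidine. Count the water carried in with the protein stock, because the final deuterium fraction must equal the one used for your curves.

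Second, hold it at 25 °C for about three hours.

Third, quench it just as you did the labeled samples. Typical conditions are pH 2.5 with 2 M guanidine and 20 mM DTT. Keep the digestion, gradient, temperature and handling times the same. This deserves the most care, since the correction assumes that control and samples lose label alike.

Fourth, obtain each peptide's undeuterated centroid m0, labeled centroid m and fully deuterated centroid mFD. Percent uptake is 100 × (m − m0)/(mFD − m0). The same mFD serves both the free and ligand-bound states.

Last, inspect the control spectra against your peptide list. If overlap or poor signal makes an envelope unusable, present that peptide in daltons and state that it is uncorrected. You can still use it to see whether the ligand changes exchange.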